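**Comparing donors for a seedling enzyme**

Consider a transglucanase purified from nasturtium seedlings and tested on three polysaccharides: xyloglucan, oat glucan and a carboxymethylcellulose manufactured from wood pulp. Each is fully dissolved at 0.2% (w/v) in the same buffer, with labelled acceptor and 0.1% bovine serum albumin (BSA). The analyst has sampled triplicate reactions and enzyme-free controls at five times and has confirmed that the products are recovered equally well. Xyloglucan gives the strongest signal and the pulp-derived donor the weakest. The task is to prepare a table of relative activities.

Begin by obtaining a blank-corrected initial rate for each donor, since every entry in the table depends on it. Subtract the appropriate enzyme-free control from each sample, plot product against time, and fit the early, linear region. Leave out late points if the curve flattens, because they would understate the rate. Fit the replicates individually so that their scatter can be estimated.

Next, confirm that the common mix treats the donors fairly. The case to watch for is a comparison between insoluble cellulose and a soluble polymer. Fibres probably bind the enzyme and restrict it to a few chains, so a routine 0.1% BSA can leave activity on the solid selectively depressed. Such work requires BSA to be titrated into the percent range on every donor, together with a measurement of the enzyme retained by the cellulose. In the present example, all three donors are fully dissolved. Although the carboxymethylcellulose began as pulp, it contributes no fibres to the reaction. The ordinary mix is therefore appropriate, and the analysis proceeds without further assays.

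Divide each rate by the quantity of enzyme added, and calculate the mean and standard error for each donor. Take xyloglucan as the reference and calculate the table entries as follows:

Relative activity = (mean rate with the test donor ÷ mean rate with xyloglucan) × 100%.

Include the uncertainty of the reference when estimating the error of each percentage. Where a rate cannot be distinguished from the blank, enter it as below the detection limit. Give the absolute xyloglucan rate in a footnote, along with the donor and acceptor concentrations, BSA concentration, pH and temperature.

Finally, read the ranking in the usual way. Carboxymethylcellulose is the least effective of these donors under the stated conditions. That conclusion concerns the dissolved derivative and should not be extended to unmodified cellulose or to the walls of the living seedling.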